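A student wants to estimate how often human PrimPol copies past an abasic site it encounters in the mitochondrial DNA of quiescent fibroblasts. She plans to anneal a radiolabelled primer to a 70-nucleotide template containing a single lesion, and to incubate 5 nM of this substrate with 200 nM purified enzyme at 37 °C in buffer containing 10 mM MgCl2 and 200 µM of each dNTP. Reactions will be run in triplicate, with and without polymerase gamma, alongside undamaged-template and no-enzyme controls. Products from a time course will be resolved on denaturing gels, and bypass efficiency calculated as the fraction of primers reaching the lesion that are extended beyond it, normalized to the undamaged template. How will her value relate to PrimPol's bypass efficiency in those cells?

Let's follow a PrimPol molecule that has just reached the lesion. There is no base to copy, so it must either insert a nucleotide without instruction or realign the primer to skip the site, and then extend an awkward primer end. These steps are slow and compete with falling off. In her tube, it is surrounded by 200 µM of each dNTP, so even a poorly arranged active site often captures one in time.

Now we put it in a quiescent fibroblast. Ribonucleotide reductase activity is low, and the mitochondria depend on salvage and limited import. We expect dNTPs at roughly low micromolar levels, with some perhaps lower, which is tens to hundreds of times below her assay. That would matter little if bypass were already saturated at those levels, but PrimPol uses nucleotides inefficiently with magnesium, and a lesion generally raises the concentration needed. Our molecule will usually leave before getting across. Normalizing to undamaged DNA cannot cancel this, because the lesion step suffers more from scarce nucleotides than ordinary copying does.

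What happens after it leaves? With a fortyfold enzyme excess, another PrimPol can try the same primer repeatedly, so the gel records accumulated success over many encounters. In the mitochondrion, PrimPol is scarce and competes with polymerase gamma and single-stranded DNA-binding protein. It may also reprime downstream, which her labelled primer would not report. Adding polymerase gamma restores only part of that setting.

We should expect her value to overestimate direct bypass in those cells, probably greatly, and true bypass may be close to negligible. She will have measured what PrimPol can do under favourable conditions. For a closer estimate, she should titrate dNTPs down through roughly 1 to 10 µM and below, include a mixture matching quiescent mitochondrial pools, use about 1 mM free magnesium, and add a DNA trap to limit rebinding.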